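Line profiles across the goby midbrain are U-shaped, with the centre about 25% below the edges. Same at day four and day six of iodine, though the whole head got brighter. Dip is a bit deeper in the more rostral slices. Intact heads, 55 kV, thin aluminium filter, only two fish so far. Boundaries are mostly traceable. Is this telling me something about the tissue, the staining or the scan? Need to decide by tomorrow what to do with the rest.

It's most likely the scan, through beam hardening. Incomplete staining should fill in between days four and six, whereas your dip persisted as the head brightened. The rostral deepening also fits, because the beam there passes through the eyes, whose lenses absorb iodine strongly.

Today, rescan one head at 80 to 90 kV, or your maximum, with 1 mm aluminium and a longer exposure. If the dip shrinks, hardening is contributing. The lenses may explain only part of it, so remove both from the other head and rescan at the old settings. Nick the corneal margin, cut the lens's ligament and muscle, and lift it out, leaving the eye cup to protect the optic nerve and brain. A head-width tube of your iodine solution scanned at the old settings gives another check, since any cupping in that is artefact. Scan it at the new settings too, and use it to choose a starting beam hardening correction.

If the dip doesn't budge, look at its shape. One that follows the tectal layers and ventricle is probably anatomy, as the cell-rich tectum surrounds the midbrain core. A front parallel to the skin means poor penetration, which calls for fresh iodine daily and, if that fails, a small opening in the skull.

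Remove the lenses from the rest before staining, provided you don't need intact eyes. Unless you see that front, stain for four days with skulls closed and daily changes, since extra time only adds hardening, and scan them all with the harder beam and the same correction. If you can't get scanner time, reconstruct the existing scans with correction and go ahead. Traceable boundaries are enough for volumes, but don't read the grey values as tissue differences.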